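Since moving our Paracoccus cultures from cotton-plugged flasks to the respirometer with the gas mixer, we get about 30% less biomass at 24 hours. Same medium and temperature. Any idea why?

My best bet is that the mixer supplies CO2-free gas and sweeps out the CO2 that built up behind the cotton plugs. Oxygen supply is the other main suspect, and your oxygen uptake curves should separate them.

1. A long lag or slow start points to CO2 stripping. Paracoccus needs bicarbonate for carboxylation reactions, and dilute cultures in minimal medium make little of their own. Blend in 0.5 to 1% CO2 and check the pH, or use a larger, actively growing inoculum.

2. A flat plateau points to oxygen limitation, especially if you have lost baffles or changed the shaking or fill. Confirm 21% oxygen and the flow at each flask, then try 10 to 15 mL per 250 mL flask at 300 rpm.

3. A normal, completed curve suggests evaporation is skewing the comparison. The plugged cultures may have become more concentrated, though this is unlikely to explain the whole 30%. Weigh the flasks before and after, and correct for the loss.

If the curves are ambiguous, compare mixer gas with and without CO2, keeping cotton-plugged flasks on the same shaker with the same fill and preculture. Measure OD and pH at 24 and 40 hours, since cultures that catch up were only delayed. If the gap persists, bypass the mixer with humidified room air to see whether the gas supply is responsible at all.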